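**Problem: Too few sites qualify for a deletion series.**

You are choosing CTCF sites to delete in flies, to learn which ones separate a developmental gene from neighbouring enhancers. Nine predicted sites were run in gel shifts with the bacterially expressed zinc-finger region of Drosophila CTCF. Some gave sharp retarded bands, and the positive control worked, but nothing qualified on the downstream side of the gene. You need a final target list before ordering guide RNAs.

**Possible cause:** The eleven fingers by themselves can fail on sites that complete CTCF binds. A working positive control does not exclude this, because the fragment may bind one site and miss another. Treat the downstream candidates as unresolved, or you may omit the deletion that matters.

**Remedy:**

1. Change the protein before adjusting anything else. Fuse the complete CTCF coding sequence to GST and express it in E. coli, which yields enough active material for gel shifts.
2. Verify that the purified fusion is intact (calculated mass near 120 kDa). If it is degraded, lower the induction temperature and keep the construct whole.
3. Combine 0.2 µg with a labelled 150–250 bp probe. Use PBS, pH 7.4, supplemented with 5 mM magnesium chloride, 1 mM zinc chloride, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/µl poly(dI-dC). Leave it at room temperature for 15 minutes.
4. Prepare GST-only, known-site and unrelated-probe controls alongside.
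5. Resolve the reactions on 3.5% native polyacrylamide in TAE (4°C, 12 V/cm, three hours).
6. Titrate the full-length fusion against any remaining unshifted probes. Drop a candidate only if it stays unshifted throughout while the known site shifts.
7. Restore candidates that now shift, provided the controls are clean. Settle doubts about specificity with a motif mutant.

**If you retain the fragment:** It can help distinguish single from double occupancy at adjacent motifs. Match the two proteins by moles, using pmol = ng ÷ kDa. No general miss rate is established, so only retesting will show how many of your sites were lost. Whether missing residues or poorer folding is responsible is also unsettled.

**Before ordering guides:** Check the revised targets by chromatin immunoprecipitation in the relevant tissue. Even a strong motif that binds in a tube may be largely unoccupied in cells.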